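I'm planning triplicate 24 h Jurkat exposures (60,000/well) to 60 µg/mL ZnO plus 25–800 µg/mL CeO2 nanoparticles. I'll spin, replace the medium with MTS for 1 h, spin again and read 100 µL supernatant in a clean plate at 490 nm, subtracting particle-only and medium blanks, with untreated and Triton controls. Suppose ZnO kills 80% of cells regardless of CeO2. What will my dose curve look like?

The main concern is that CeO2 could add absorbance at 490 nm and mimic protection. The particles will pellet with the cells, so many will remain during the MTS incubation. However, the second spin and transfer leave most of them behind, since dense CeO2 agglomerates readily in culture medium, while the soluble formazan stays in the supernatant. Matched particle-only blanks remove most of any remaining contribution. If untreated cells give a net absorbance of roughly 0.5, an apparent rise from 20% to 40% viability would need 0.1 of uncorrected signal. That is unlikely unless the pellet is disturbed.

Particles could also react with the reagent or bind formazan. Direct MTS reduction would appear in the blanks, and even a 10% loss of formazan would only move a 20% reading to 18%. Neither is likely to reshape the curve.

The dose curve should therefore be essentially flat at about 20% of the untreated signal from 25 to 800 µg/mL CeO2, matching ZnO alone and lying above the Triton floor. The plateau could sit somewhat lower if surviving cells are metabolically depressed or have proliferated less, but it would correctly indicate no protection by CeO2.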